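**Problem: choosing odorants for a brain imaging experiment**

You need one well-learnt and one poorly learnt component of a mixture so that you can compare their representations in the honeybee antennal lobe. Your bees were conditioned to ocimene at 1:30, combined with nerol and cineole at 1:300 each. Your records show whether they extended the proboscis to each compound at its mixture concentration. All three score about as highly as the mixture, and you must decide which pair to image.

**Likely cause:** Concentrated odours can trigger extension despite weak learning, so tied scores cannot guide your selection.

**Remedy:** Test mixture-trained bees with all three compounds at 1:3000, a tenth of the lowest training concentration. If responses separate, image the compound that stays closest to the mixture and the one that falls furthest.

**Check:** Fresh bees must be able to learn and discriminate each compound at 1:3000, or a low score might reflect poor detection. The tenfold margin has been little tested, so try greater dilution if the tie persists.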